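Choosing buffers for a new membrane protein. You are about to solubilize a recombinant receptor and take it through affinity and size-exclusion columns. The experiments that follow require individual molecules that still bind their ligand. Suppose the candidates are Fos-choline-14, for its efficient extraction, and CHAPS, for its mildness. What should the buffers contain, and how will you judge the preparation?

Either detergent alone can disappoint. Human melatonin receptor MT1 made in Pichia comes out of Fos-choline-14 as inactive monomers and out of CHAPS mainly as active oligomers. Blending them with a generous share of CHAPS gives oligomers or aggregates. What works for that receptor is Fos-choline-14 with only 0.1% CHAPS, well below the CHAPS critical micelle concentration of about 0.5%. This gives monomers that bind. My own suspicion is that Fos-choline-14 removes lipids the receptor needs and that CHAPS helps some of them stay.

With a different protein or host, treat the low-CHAPS mixture as your first candidate and check it at small scale.

1. Make three equal aliquots from one membrane preparation, at 2 mg/mL membrane protein.
2. Solubilize the first in 0.25% Fos-choline-14 with 0.1% CHAPS, and run both columns in 0.1% of each.
3. Solubilize the second in 0.25% Fos-choline-14 without CHAPS, and run both columns in 0.1% Fos-choline-14.
4. Solubilize the third in 0.25% Fos-choline-14 with 1% CHAPS, and run both columns in 0.1% Fos-choline-14 with 0.5% CHAPS.
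5. Supply cholesteryl hemisuccinate at every stage, at roughly a tenth of the detergent weight.
6. Compare the size-exclusion profiles and assay binding in each monomer fraction. Binding in the whole extract can come from oligomers, and a sharp monomer peak can be inactive.

If you use electron microscopy, measure the particles, since oligomers can look quite uniform. Express yields as measured binding sites. Even with the successful mixture, only around a tenth of purified MT1 binds in a filtration assay.

Should the mixture need tuning, begin by fixing Fos-choline-14 and looking for the least CHAPS that keeps binding. Move on to other detergents if all three aliquots lack active monomer. Otherwise, take the one with the most into the full preparation.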